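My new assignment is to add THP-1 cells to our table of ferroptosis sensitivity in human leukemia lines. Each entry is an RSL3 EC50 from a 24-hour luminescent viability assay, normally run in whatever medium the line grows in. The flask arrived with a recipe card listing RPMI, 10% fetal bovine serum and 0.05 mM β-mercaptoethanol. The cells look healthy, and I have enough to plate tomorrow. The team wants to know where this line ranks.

The last ingredient on that card could distort the ranking. β-Mercaptoethanol (BME) can shield cells from RSL3, so I cannot dismiss it just because GPX4 lies downstream of cysteine delivery. Following our routine might earn this line a resistant label that really belongs to its medium. Support for the effect is limited and varies by lab, and what happens in neurons may not happen in THP-1, so I will run it both ways.

I will pellet and wash one culture, then seed equal densities with and without BME, using the same serum lot. RSL3 will be diluted in the matching medium, in twelve twofold steps down from 2 µM. Both sets get their own blanks and DMSO wells for normalization, and I must see that a day without BME leaves the controls healthy.

The table gets the BME-free EC50, once ferrostatin-1 rescue and BODIPY-C11 oxidation confirm ferroptosis. Beside it I will record fold protection as EC50 with BME / EC50 without BME. If the supplemented cells never drop to half viability, I will put the top dose in the numerator and report a lower bound.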